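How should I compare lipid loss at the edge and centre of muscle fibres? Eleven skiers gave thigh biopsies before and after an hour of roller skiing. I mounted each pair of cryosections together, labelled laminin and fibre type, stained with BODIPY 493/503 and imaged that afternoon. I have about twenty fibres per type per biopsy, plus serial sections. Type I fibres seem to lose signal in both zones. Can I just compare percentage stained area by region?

Yes, that is the appropriate analysis. Regional comparisons need a second stain when they rest on Oil Red O, which can overstate peripheral lipid and leave central depletion undetected. Your sections were stained with BODIPY, so that source of distortion is absent and you can proceed with the images you have.

1. Trace each fibre from its laminin outline and assign its type.
2. Draw a band extending 2 µm inwards, and call the remainder the centre. Repeat with a 5 µm band to see whether the conclusion depends on the boundary.
3. Apply the same threshold throughout. For each zone, calculate content as 100 × stained area / region area.
4. Record droplets per unit area and mean droplet size, which show whether the loss involves fewer droplets, smaller ones or both. Your same-day imaging avoids the decline in counts that comes with stored slides.
5. Average by skier, time, fibre type and region. Twenty fibres is above the usual starting minimum of 13, and repeated subsampling will show whether your means have stabilised.
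6. Match fibres across your serial sections and calculate the coefficient of variation, 100 × SD / mean. Expect roughly 5 to 10%, and check that the exercise effect is larger than your own value.
7. Fit a repeated-measures model with the skier as the independent unit, and test the region-by-time interaction. Significance in one zone and its absence in the other would not establish a difference between them.

If content falls in both zones, report depletion in both, with confidence intervals for each change and for their difference. Include the excitation wavelength, emission window and band widths in your methods. Like any stain, BODIPY gives an estimate of lipid content, so name it alongside your values. Nothing you describe calls for restaining before you write this up.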